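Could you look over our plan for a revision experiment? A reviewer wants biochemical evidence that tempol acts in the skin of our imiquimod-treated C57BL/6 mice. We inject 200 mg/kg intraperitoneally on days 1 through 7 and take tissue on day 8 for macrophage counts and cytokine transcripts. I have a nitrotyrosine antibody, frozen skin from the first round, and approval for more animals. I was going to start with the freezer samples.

Use new animals for this question. Your stored skin was taken a day after dosing, when nitrotyrosine has returned to diseased levels even if macrophage influx remains lower. A negative blot would not tell the reviewer whether tempol acted.

1. Run a dedicated cohort and euthanize it 30 minutes after the day 7 injection. This timing matters most, and separate mice protect your transcript measurements from acute drug effects.
2. Include healthy mice and diseased vehicle controls. Match the time since cream application, and space out injections so that every animal waits equally long.
3. Freeze the skin as soon as it is excised. Homogenize in 2% SDS with protease inhibitors, load about 50 µg, and divide whole-lane signal by GAPDH.
4. Verify that disease raises the signal before testing tempol against vehicle.
5. To address persistence, collect additional tempol and vehicle groups at 24 hours.

Describe a drop confined to the early samples as transient suppression. Thirty minutes rests on sparse, semiquantitative evidence, and locating the maximum effect would take your own time course.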